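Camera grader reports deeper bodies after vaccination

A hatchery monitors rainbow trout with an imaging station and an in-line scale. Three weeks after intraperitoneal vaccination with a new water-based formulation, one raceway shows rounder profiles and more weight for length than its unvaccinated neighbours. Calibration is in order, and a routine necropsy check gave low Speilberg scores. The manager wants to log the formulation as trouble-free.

Speilberg scores mainly describe adhesions, and trout can react without forming any. Pigment counts only at grades 5–6, while fluid escapes the score and inflates condition factor, K = 100 × weight (g) / fork length (cm)³.

**Action:** Resample now alongside unvaccinated fish and, if available, buffer-injected ones. Check for distension, then open ventrally, sparing the injection site. List fluid and vaccine residue separately, and match them to each fish's K.

Give pigment and adhesions their own grades (0 none, 1 single, 2 moderate, 3 extensive), examining the fat below the needle mark.

Preserve that site and fat, anterior kidney, spleen, liver and heart from every sampled fish. Order hematoxylin and eosin, and martius scarlet blue for fibrin, which controls may also show.

Repeat around week ten. Test each date's scores with Kruskal–Wallis and Dunn's tests, and give affected/examined counts. Swelling may resolve, but evidence on its course is limited.

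**Interim log entry:** Write, "Adhesions were absent or minimal. Pigment, fluid and microscopic lesions have not been separately assessed."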